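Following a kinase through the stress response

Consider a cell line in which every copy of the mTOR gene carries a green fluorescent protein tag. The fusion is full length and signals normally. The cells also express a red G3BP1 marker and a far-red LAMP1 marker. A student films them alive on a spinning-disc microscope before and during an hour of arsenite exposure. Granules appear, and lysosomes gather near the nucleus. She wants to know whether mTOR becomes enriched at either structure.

Most people would begin by measuring the one mTOR channel against both markers, and here that is correct. Segment lysosomes and granules from their own channels in each frame. After subtracting background, divide the mean green intensity in each mask by that of the surrounding cytoplasm, and follow both ratios over time. Set aside pixels where the masks overlap, and use untagged and single-colour cells to assess autofluorescence and bleed-through.

A single channel can mislead when mTOR is detected by immunofluorescence. In fixed, arsenite-treated cells, clone 7C10 shows the lysosomal pool, whereas sc-1549-R shows a granule pool. Although the evidence for this difference is qualitative, it is reason to stain parallel coverslips with the two antibodies when mapping both sites.

The student's signal, however, comes directly from a tag on the protein. No antibody has to recognize mTOR, so antibody selectivity cannot conceal either population. She can analyse her films as planned and report enrichment at both structures, within the sensitivity of her microscope.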